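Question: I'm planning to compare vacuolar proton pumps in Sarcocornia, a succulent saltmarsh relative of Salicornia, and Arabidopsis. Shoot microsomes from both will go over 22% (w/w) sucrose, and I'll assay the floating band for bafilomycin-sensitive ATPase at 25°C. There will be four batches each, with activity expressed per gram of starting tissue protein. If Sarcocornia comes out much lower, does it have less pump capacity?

Best answer: The obvious objection is that succulents are mostly water, but normalising to protein deals with that.

I'd look at the selection rule, which was developed in one sort of plant and is being applied to both. A setting that captures the target in its original system can exclude it in another. Membrane simulators meet this when a box sized for a simplified model proves too small to hold the longer undulations they need from a detailed one.

Your setting is a density ceiling of 1.09 g/mL. Salicornia bigelovii shoot tonoplast lies well beyond it, at an estimated 1.11–1.13 g/mL, or 26–31% sucrose. For Sarcocornia that is only grounds for suspicion, but if it behaves similarly, poor recovery would pass for low capacity in all four batches.

So you couldn't draw that conclusion until you know where its tonoplast goes, as it isn't the lightest membrane in every plant. Run each species on continuous 20–45% sucrose at 100,000 × g for about 14 hours at 4°C. Collect twelve fractions, read their densities, and assay bafilomycin-sensitive ATPase, vanadate-sensitive ATPase and chlorophyll. Calculate each fraction's share of the total tonoplast activity, including anything left on top. Then give each species steps that enclose its own peak, and account for recovery when comparing them.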